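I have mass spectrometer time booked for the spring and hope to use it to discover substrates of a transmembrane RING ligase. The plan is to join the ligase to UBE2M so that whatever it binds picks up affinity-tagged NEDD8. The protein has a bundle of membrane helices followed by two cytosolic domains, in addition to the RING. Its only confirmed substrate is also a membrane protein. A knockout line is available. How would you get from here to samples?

The natural first move is to remove only the RING, keeping the helices so that the fusion stays near its substrates. Relying on that construct alone could leave you with little to analyze. The equivalent AMFR/gp78 fusion is made by cells but labels weakly, with no detectable modification of the membrane-anchored substrate FAF2. Short cytosolic fusions, CUE or CUE+G2BR, label more and do modify FAF2. This is unexplained and rests on one ligase, so let your own blots choose.

Fuse UBE2M to each cytosolic domain, to the pair, and to the full RING deletion, omitting the RING throughout. Transfect them side by side into the knockout with His-biotin-NEDD8. Include unfused ligase as the baseline, plus free UBE2M and a binding-defective fusion as background controls.

Probe for each fusion, overall NEDD8 conjugates and modification of your confirmed substrate. More conjugates without substrate modification could mean background or a missing binding site. Spend your instrument time on constructs that deliver both, preferably two, whatever their length. If none qualifies, return to cloning.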